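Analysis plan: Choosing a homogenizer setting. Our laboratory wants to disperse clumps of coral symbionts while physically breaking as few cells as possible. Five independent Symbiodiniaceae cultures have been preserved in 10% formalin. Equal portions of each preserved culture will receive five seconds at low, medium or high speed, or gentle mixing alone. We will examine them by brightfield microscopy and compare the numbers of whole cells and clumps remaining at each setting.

The conventional approach is to score cells as whole or broken, which can mislead if wholeness is taken to mean life. When a study asks which symbionts were alive on entering formalin, intact dead cells probably inflate the answer, and trypan blue staining checked against fixed controls is preferable. Here the treatments are applied after preservation, and the outcome is mechanical breakage. Intactness is exactly the property of interest, so we will score it directly.

First, we will mix each culture thoroughly, dispense four equal portions and assign them randomly to treatments. Tube type, liquid volume and probe depth will be held constant. Homogenization will take place in a fume hood, with the probe rinsed between portions.

Second, tubes will be coded so that the observer does not know the setting. We will leave the suspensions unfiltered, because a mesh would remove the clumps we need to measure.

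Third, each tube will receive eight hemocytometer counts under a 20× objective, with resuspension before each loading. A whole cell will be defined as a rounded body of about 6–12 µm with a continuous outline and retained contents. Doubtful cells will be inspected more closely. We will record single whole cells, whole cells within clumps and the number of clumps.

Fourth, recovery will be calculated as the concentration of whole cells after treatment divided by that in the gently mixed portion of the same culture. Using concentrations captures losses from cells shattered beyond recognition. Dispersion will be the proportion of whole cells lying singly. We will flag portions whose clumps are too dense to count reliably.

Finally, we will compare settings within cultures, treating the five cultures as replicates, and report mean differences with confidence intervals. We will select the gentlest setting that disperses the cells well enough to count, and report its physical recovery.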